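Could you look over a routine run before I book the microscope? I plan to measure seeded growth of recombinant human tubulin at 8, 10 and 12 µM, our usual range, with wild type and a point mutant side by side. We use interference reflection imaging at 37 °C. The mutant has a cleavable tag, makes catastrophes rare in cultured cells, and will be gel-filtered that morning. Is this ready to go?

You are borrowing a range established for the normal protein and applying it to one that may assemble more readily. Anything grown on a template can be measured only between two limits: the concentration at which the template starts to extend, and the one at which material assembles without it. Stronger self-association can lower both.

Those rare catastrophes make me wonder whether 8 µM is already too much. You could get cluttered fields or bare seeds, and mistake a strong assembler for a defective one. For your particular protein that is only a suspicion, which dilution will test.

Add a pure-mutant series reaching well below the wild-type range, say 12, 8, 6, 4, 3, 2 and 1 µM. It may be measurable only where wild type doesn't grow, in which case compare the fitted slopes of growth rate against concentration. Should every concentration fail, try a 1:1 blend against pure wild type at matched totals, an approach supported by a single yeast mutant. Choose totals whose wild-type half cannot sustain growth, and verify that by running the largest half alone.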